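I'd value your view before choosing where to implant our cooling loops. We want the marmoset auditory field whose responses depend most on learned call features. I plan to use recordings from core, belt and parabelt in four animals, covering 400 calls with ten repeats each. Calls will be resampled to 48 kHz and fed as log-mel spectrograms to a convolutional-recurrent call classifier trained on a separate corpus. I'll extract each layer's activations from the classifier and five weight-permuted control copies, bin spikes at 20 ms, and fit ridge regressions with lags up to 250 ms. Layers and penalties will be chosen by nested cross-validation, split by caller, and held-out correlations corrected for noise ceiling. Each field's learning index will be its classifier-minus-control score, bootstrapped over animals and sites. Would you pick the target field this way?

What would make a field score highly on this index? It rises whenever trained activations predict spikes better, through a linear mapping, than scrambled ones do. I need to work out whether learned call features are the only plausible source of that advantage.

Several alternatives seem covered. Splitting by caller and nesting the selection limit leakage, while ceiling correction addresses unequal reliability between fields. Resampling discards energy above 24 kHz, but retains the fundamentals and most of the energy in marmoset calls. The 20 ms bins lose fine timing, though with lags to 250 ms they should capture phrase structure reasonably well.

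The permuted copies trouble me. Shuffling preserves the distribution of weights, but destroys ordinary acoustic filtering along with anything specific to calls. Training on almost any natural sound tends to produce orderly onset, frequency and modulation detectors. Scrambled filters mix these irregularly, and deeper activations may become poorly scaled or nearly silent. Ridge regression cannot necessarily recover what was lost, and five copies all share that handicap.

Now I imagine a field with no specialization for calls, just sharp frequency tuning and envelope following, as parts of core might have. The classifier could predict it well and the controls poorly, yielding a large index. That gap need not be equal across fields, so it could determine the ranking. Bootstrapping would only show that the misleading difference was consistent, and cooling that field could then impair call responses simply by disrupting basic hearing.

I would make one change before implanting: replace the permuted baseline with the same architecture trained on sounds other than calls, covering the same frequency range, and fit it through the identical pipeline. Choose the field where call training adds a consistent advantage across animals, holding off if none does. I am fairly confident that the present index risks rewarding generic acoustic tuning, though I cannot say whether the winning field will change.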